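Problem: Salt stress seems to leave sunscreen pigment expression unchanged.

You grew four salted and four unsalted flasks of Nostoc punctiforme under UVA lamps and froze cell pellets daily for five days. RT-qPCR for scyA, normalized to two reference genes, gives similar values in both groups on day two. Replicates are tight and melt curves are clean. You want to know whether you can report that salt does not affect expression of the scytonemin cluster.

The conclusion covers a whole cluster, yet the primers cover only scyA. Its co-transcribed neighbors may have risen or fallen, and close replicates cannot tell you whether scyA speaks for them.

Remedy: Go back to the pellets and remaining cDNA. Run an amplicon inside each cluster gene for every day, and measure scytonemin per cell and a stress indicator, such as chlorophyll content, in the same samples.

With efficiencies near 100%, take ΔCq as target Cq minus mean reference Cq. Unsalted ΔCq minus salted ΔCq is the log2 fold change. Plot each gene with confidence intervals beside the pigment curve, allowing for pigment to lag. Avoid a cluster average, in which opposite responses cancel.

Fit ΔCq against gene, salt, day and their interactions, with flask and RNA sample as random effects. Interactions containing both gene and salt signal disagreement.

Report no effect only if every gene's interval excludes a change large enough to matter. Until then, write that no change was detected in scyA on day two and that the other genes may differ.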